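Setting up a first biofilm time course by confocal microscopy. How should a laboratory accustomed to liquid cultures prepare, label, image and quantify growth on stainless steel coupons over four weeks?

Plan on sacrificing separate coupons at each time point, because a biofilm cannot be subsampled like a flask. Three coupons on days 1, 3, 7, 14, 21 and 28 is a good start, ideally in three independent runs after a one week pilot.

Use one steel grade and finish. Wash in detergent, rinse, degrease with ethanol and autoclave. Inoculate at an OD600 of about 0.05, allow two hours for attachment, then supply dilute medium continuously or replace it every day or two. Include sterile controls.

Keep harvested coupons wet and rinse gently in saline, since handling easily strips growth. Stain with 5 µM SYTO 9 for 20 to 30 minutes in the dark, trying more dye or time if pilot clusters look hollow. This labels cells but shows little matrix, so add a fluorescent lectin if that matters.

Steel is opaque, so use a water dipping objective on an upright microscope, or invert the coupon onto a spacer in a glass bottomed dish. Excite at 488 nm, collect at 500 to 550 nm and locate the steel by reflection. Take at least five stacks at preset positions with roughly 1 µm steps, using fixed settings that avoid saturation.

Measure biovolume per area, thickness and coverage in BiofilmQ or COMSTAT with one thresholding rule. Average fields within each coupon and treat runs as replicates. Even in sparse, thin films, clusters can appear hollow, probably from poor dye penetration, making growth look like a plateau. At each time point, inspect side views of the largest clusters and scrape a measured area of each coupon before staining for plate counts. If clusters are hollow, treat biovolume as a lower bound and base the trend on counts.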